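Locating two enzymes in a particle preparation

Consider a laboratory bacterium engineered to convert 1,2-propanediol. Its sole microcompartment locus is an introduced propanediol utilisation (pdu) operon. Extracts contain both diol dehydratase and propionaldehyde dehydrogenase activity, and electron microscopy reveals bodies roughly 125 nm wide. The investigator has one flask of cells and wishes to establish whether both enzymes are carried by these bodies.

The number of purifications depends on which compartments are present. Cells making α-carboxysomes as well as Pdu compartments require both standard procedures on a divided culture, with both marker enzymes measured in each product, because either procedure may recover only its own type.

This organism has just one compartment locus, and both enzymes belong to it. A single Pdu preparation therefore suffices. Lyse with detergent and lysozyme, clarify at 12,000 × g, and collect particles at 20,000 × g. Wash them, verify that they are intact, and measure both activities.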